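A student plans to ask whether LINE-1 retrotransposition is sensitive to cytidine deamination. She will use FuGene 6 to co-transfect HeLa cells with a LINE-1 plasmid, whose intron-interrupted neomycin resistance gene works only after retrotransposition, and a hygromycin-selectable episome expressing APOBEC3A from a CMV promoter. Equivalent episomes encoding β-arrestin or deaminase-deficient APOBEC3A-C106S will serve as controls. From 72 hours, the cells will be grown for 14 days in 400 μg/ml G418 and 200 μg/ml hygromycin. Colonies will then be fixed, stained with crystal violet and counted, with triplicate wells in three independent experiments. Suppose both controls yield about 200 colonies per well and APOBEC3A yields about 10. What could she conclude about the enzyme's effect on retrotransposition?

Each colony requires a retrotransposition event, retention of the hygromycin episome and sustained growth. Hygromycin therefore selects for continued carriage of CMV-driven APOBEC3A throughout the 14 days, long after most scored insertions have occurred. APOBEC3A enters the nucleus and deaminates single-stranded genomic DNA, causing replication stress, breaks and arrest. Cells that shed the episome escape this damage but die in hygromycin.

The toxicity needed is modest. At roughly one doubling daily, 14 days could yield about 16,000 cells per colony. Losing 30 to 35 percent of cells each generation would leave only about 40 to 110, and many lineages would die out altogether. Sustained APOBEC3A expression could readily do this, producing a twentyfold drop in visible colonies with no change in retrotransposition. Neither control reveals it, since C106S removes genomic deamination along with any deamination of LINE-1.

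She could conclude only that active APOBEC3A reduces doubly resistant colonies by about 95 percent. Genuine inhibition may contribute, but its size cannot be recovered from these counts. She should express APOBEC3A transiently at lower doses, omit hygromycin, and normalise to parallel transfections with a constitutive neomycin resistance plasmid. Running that control under the original double selection would show how much loss is independent of retrotransposition.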